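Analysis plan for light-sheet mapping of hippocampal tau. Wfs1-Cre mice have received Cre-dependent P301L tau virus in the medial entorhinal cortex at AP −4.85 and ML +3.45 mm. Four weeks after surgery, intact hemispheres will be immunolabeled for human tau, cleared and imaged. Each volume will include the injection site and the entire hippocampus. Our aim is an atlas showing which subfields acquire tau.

A single averaged atlas could merge two different routes, because Wfs1-Cre alone does not restrict spread to CA1. At these coordinates, DV −3.3 mm favors CA1 selectively, whereas DV −3.7 mm yields dentate tau and weaker CA1 labeling. With the hippocampus masked, we will therefore classify each injection by its center and ventral extent, then build separate dorsal and ventral atlases. We predict that CA1 minus dentate tau-positive cell density will be positive dorsally and, tentatively, negative ventrally. Since supporting evidence is limited, reporter injections at both depths will check this direction.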